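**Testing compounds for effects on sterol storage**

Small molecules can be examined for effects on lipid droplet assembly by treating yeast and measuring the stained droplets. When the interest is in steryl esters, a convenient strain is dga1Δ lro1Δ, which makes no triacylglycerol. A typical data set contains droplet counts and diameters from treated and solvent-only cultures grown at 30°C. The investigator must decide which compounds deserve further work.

Carry out the treatment during 24 hours of growth at 37°C. At 30°C this strain forms so few droplets, and such small ones, that even completely blocking the assembly factor seipin would barely register. Warmth builds up steryl ester and makes that defect conspicuous.

Start triplicate cultures at OD600 0.1 in synthetic medium with 2% glucose and no inositol, shaking at 200 rpm. Include solvent controls, a sei1Δ derivative and a 30°C series. Exclude doses that kill cells or prevent them from reaching stationary phase.

After staining with 1 µg/mL BODIPY 493/503, acquire confocal stacks. For each condition, measure about 1,500 droplets and score at least 100 cells, whether or not they contain any. Examine the full size histogram, since excess small and large droplets may leave the mean unchanged.

A compound can be scored inactive only when warmed solvent controls gain droplets and sei1Δ stands clearly apart. This use extrapolates from seipin complex mutants, and heat changes other lipids as well, so compare each compound at both temperatures.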